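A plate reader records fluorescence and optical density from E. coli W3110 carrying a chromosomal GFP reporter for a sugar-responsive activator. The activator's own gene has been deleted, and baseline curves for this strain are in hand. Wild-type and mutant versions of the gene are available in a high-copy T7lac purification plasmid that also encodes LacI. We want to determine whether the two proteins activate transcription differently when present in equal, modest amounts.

Fluorescence per cell depends on the activator's potency and its abundance, P. In steady growth,

P = n × r × f(I) × b / k,

where n is plasmid copy number, r is unrepressed transcription per copy, f(I) is the fraction LacI permits at IPTG concentration I, b is proteins per transcript, and k is the rate of dilution plus degradation.

The argument for subcloning sets r to zero because W3110 lacks T7 polymerase. But only the T7 contribution must vanish. If host polymerase occasionally transcribes through the operator, f(I) still applies, and a large n can lift P past the few hundred molecules typical of a scarce regulator. This mechanism is unproven and the behavior may not generalize, so P must be measured.

Therefore, transform the existing plasmids and grow cultures at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Immunoblot at one density, normalizing to total protein. Since b and k can differ between variants, choose separate doses that equalize P. Compare fluorescence per OD there, against empty vector at each dose, because f(0) need not be zero. Reclone if P is undetectable, flat or always too high.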